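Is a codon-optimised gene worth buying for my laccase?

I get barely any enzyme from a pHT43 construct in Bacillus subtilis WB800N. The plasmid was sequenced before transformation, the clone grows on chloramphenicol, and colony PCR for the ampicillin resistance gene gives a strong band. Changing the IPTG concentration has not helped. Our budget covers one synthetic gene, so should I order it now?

Hold the order until you have seen free plasmid. That band can come from the host: WB800 and WB800N contain integrated pBR322-derived DNA carrying bla, ColE1, some tetA and cat (neo-disrupted in yours). Shuttle vectors can recombine into it, producing resistant cells with one expression cassette or none.

Switch to a clean strain like KO7, or do lysozyme minipreps of your clone and untransformed cells. Only your clone should show uncut plasmid and a complete digest matching your original construct. Low yield alone doesn't prove integration, so if it passes, consider codons and signal peptides.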